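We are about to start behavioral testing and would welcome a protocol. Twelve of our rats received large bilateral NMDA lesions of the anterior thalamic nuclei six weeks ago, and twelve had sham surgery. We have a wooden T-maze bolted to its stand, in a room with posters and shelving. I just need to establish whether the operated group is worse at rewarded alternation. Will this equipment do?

Yes, it will. A fixed maze becomes a concern with partial manipulations, such as chemogenetic inhibition, where rats may cover a modest deficit by using the look, feel or smell of the arms. Those experiments call for a pretrained condition with the maze rotated between runs. Your rats have large permanent lesions, which usually impair alternation even with all those cues available, so run the ordinary task.

1. Put the rats on your approved food restriction and habituate them until they eat promptly at both food wells. Keep the room furnishings in place, and keep the tester unaware of surgical group.
2. Begin each trial by blocking one goal arm. Release the rat from the stem and let it eat in the open arm.
3. Pick it up, remove the block, and wipe the maze. Return it to the start after about 10 seconds, with food only in the opposite arm.
4. Count a choice by a fixed rule, such as a hind foot entering an arm. Let the rat eat if it is correct, and allow no correction if it is wrong.
5. Give eight trials per session for about twelve sessions. Use four left and four right samples, never more than two on one side consecutively. Keep handling and trial spacing equal, and intermix the groups in the running order.
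6. Record running times and refusals, so that you can spot motor or motivational problems.
7. Verify the lesions histologically, using inclusion criteria set without reference to the scores.
8. Analyze accuracy with group as a between-subject factor and session as a repeated factor. Report the group difference with its confidence interval, and confirm that shams perform well above 50%.

A lower score in lesioned rats that run and eat normally answers your question. You have no need to unbolt or rebuild the maze.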